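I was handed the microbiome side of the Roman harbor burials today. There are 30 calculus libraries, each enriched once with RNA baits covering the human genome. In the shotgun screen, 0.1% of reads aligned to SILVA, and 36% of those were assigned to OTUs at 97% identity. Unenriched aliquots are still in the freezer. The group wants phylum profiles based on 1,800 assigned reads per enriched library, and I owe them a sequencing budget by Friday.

The screen alone suggests five million reads each, but that assumes assignment survives enrichment intact. I should expect about half as many apparent 16S reads to reach an OTU. That can happen with the 16S share unchanged and human DNA still under 1%, and a shift toward longer human fragments does not prevent it.

First, I will correct the forecast. Assigned reads equal N × p × r, with N the enriched library's 16S count, p the shotgun assignment rate, and r the ratio of enriched to shotgun rates. Five million reads give 5,000 × 0.36 × 0.5 = 900.

Second, I will budget ten million reads per library to reach 1,800. This is the decision that matters most. If anyone adds dentin, I will use r = 0.15–0.3 and warn that it may not support a profile.

Third, I need our own r. The starting values come from few individuals and one single-round protocol, and they are untested for mitochondrial or SNP capture. I will sequence several frozen aliquots beside their enriched counterparts, process them identically, and log 16S proportion and assignment rate in separate columns.

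Fourth, I will check duplication before committing to the full run. It can climb by tens of times after capture, and rereading the same molecules adds nothing. If assignment has fallen, I will look through the rejects for host matches, low complexity, and chimeras. Permissive alignment might admit sequences that OTU picking refuses, although that explanation is untested.

Finally, I will set the rarefaction depth from the assigned counts and compare each pair at that depth. I expect similar phylum proportions, so a smaller yield is no reason to abandon these libraries. Before combining enriched and shotgun data for finer ranks, diversity measures, or functional profiles, I will validate each of those separately.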